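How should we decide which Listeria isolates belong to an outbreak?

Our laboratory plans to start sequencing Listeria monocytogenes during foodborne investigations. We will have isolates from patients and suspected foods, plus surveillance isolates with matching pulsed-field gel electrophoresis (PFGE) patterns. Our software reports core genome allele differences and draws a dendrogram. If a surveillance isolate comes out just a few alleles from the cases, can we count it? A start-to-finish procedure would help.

A PFGE match and a few allele differences are unsafe grounds for counting it. In L. monocytogenes, an isolate with no known link can be closer to outbreak isolates than some are to each other. UPGMA, a common dendrogram method, can put it inside the outbreak clade on core genome multilocus sequence typing (cgMLST) data. A minimum spanning tree can blur the boundary even with whole-genome MLST. This is established within sequence type 5, and you should treat it as possible in other types. Judge membership by clade, as follows.

1. Sequence the cases, unrelated PFGE matches, an outgroup of the same sequence type, and many source isolates. About fifty is a workable start for capturing the source's diversity.

2. Use assembly-based or summary (combined) allele calls. With assembly-free calls alone, the next step can also fail.

3. Build the cgMLST tree by neighbor joining, ignoring missing loci pairwise, and root it on the outgroup. This is the main change. Neighbor joining drops UPGMA's assumption of equal evolutionary rates and can recover the separation with no new data.

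4. Confirm with a whole-genome MLST or SNP phylogeny. For SNPs, map reads to a closed outbreak genome, filter regions with three or more variants within 1,000 bp in any one genome, and build a bootstrapped maximum likelihood tree.

5. List the variants separating each candidate from every clade member, and inspect the reads wherever methods disagree.

6. Read the trees alongside exposure histories and traceback, since an isolate outside the clade could still share an upstream supplier.

Count your surveillance isolate when the whole-genome tree confirms it inside the outbreak clade and the epidemiology is consistent. Otherwise, keep it off the confirmed list and pass it to the traceback team.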